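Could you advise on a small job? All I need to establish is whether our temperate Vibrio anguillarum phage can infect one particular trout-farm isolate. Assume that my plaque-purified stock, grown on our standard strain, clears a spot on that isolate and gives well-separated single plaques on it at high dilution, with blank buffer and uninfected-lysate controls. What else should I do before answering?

You have what you need. Growing these phages on a second host matters when you are measuring breadth or interpreting a negative, because one stock can act on far fewer strains than another. Your question concerns one isolate, and your stock forms single plaques on it. Those show productive infection, which a concentrated spot alone would not, and no result from another stock could undo that. Count the plaques, note the titre and propagation strain, and report that the phage infects this isolate.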